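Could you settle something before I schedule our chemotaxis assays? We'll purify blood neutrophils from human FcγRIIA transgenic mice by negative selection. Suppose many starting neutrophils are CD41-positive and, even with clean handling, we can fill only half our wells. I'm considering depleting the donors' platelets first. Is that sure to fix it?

Budgeting on doubled yield would treat a possible gain as guaranteed. No, it isn't sure, but pilot it. Untreated donors of this strain can yield far fewer neutrophils, possibly because selection discards platelet-bound cells, though evidence is thin.

Try about 2 µg/g of anti-GPIbα intravenously, several hours to a day before bleeding. Confirm over 90% depletion using CD41, and watch for shock, thrombosis and bleeding. Compare with isotype-treated donors, and keep depletion if yield per mL rises while activation and chemotaxis are unchanged.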